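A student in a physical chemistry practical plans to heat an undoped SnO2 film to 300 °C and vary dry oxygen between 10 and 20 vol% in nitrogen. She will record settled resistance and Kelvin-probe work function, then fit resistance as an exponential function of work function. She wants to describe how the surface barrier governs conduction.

Question 1. When does an oxygen series fail to support this kind of fit?

It fails when resistance is non-monotonic in work function, because the slope then depends on the points selected. This happens on flame-made, undoped γ-WO3 in dry 0–20 vol% oxygen. There, one leaves oxygen unfitted and reports the apparent slope of a log-linear acetone series.

Question 2. Does the student need that alternative?

She does not. Her film is SnO2 in an oxygen-rich background, where the classical exponential relation holds. Whatever explains the tungsten oxide's behavior, it gives her no reason to change her analysis.

Question 3. How should she calculate and interpret the result?

Taking 20% oxygen as the reference, she should plot ln(R/R_ref) against φ − φ_ref and inspect the residuals as for any regression. The slope equals 1/(mkT), with kT = 0.0494 eV. Supposing the slope were 17 per eV, m would be 1/(17 × 0.0494), or about 1.2. She should use the exponential fit and read it classically: added oxygen raises the surface barrier and, with it, the resistance.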